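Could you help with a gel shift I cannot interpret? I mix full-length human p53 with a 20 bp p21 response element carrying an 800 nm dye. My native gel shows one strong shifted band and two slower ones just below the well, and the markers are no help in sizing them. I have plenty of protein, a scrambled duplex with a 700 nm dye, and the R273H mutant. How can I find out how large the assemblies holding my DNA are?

A short duplex can remain with mildly fixed p53 throughout a cold SDS run, even though glutaraldehyde reacts poorly with duplex DNA. You can therefore read size and DNA content together, whereas native mobility mixes size with charge and shape.

Incubate up to 2.5 µg protein with up to 250 ng DNA in 50 µl for 15 minutes at 25°C. Add fresh glutaraldehyde to 0.025% for 20 minutes, then SDS sample buffer, and skip the heating. Run a 4–12% MOPS gel at 150 V and 4°C for about 3.5 hours. Scan both dyes before staining for protein, then overlay the images.

Look for your probe at the tetramer, near 260 kDa, and at further steps of 200–250 kDa. Your scrambled duplex will also label the single tetramer, so compete the two probes in one lane and examine the higher bands. Include protein alone and R273H, which should form oligomers without dye. Check the complexes against your native gels, and do not calculate affinities, because the fraction of DNA retained is unknown.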